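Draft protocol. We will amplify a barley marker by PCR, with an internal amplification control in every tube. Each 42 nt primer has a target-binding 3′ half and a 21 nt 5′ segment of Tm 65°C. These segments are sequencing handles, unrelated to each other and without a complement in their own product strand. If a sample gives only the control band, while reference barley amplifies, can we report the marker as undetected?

Comments. Inhibition is the usual objection, and the internal control answers it. The two-part primers do recall LAMP inner primers, whose 5′ segments often perform better at 12-17 nt, probably because pairing within a strand takes fewer bases than predicted. That argument requires a site for the segment to fold onto. These handles have none, so there is no stem to shorten, and the ordinary reading holds.

1. Keep the primers at full length.
2. Set the annealing temperature from their target-binding halves.
3. Run the samples with reference barley and a blank.
4. Report control-only lanes as marker not detected.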